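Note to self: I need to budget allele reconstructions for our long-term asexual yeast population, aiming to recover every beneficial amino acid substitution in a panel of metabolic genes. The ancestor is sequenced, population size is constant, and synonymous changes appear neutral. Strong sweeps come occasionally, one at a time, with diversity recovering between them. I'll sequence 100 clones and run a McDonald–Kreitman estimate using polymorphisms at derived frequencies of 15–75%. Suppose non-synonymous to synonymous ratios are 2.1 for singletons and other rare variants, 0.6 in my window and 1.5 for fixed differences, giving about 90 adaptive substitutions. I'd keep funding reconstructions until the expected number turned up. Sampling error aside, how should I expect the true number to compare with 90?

Let's unpack the 90 first. Ratios of 0.6 and 1.5 give an adaptive fraction of 60%, so you have about 150 non-synonymous and 100 synonymous fixed differences. The calculation assigns 60 amino acid changes to non-adaptive fixation and credits the rest to selection. That works if non-adaptive fixations are filtered as thoroughly as the variants in your window.

The drop from 2.1 among rare variants to 0.6 at intermediate frequencies suggests that many amino acid changes are harmful, lingering at low frequency but seldom climbing. Excluding them is normally sensible, because with recombination they would seldom fix either.

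But consider how a mutation fixes in your population. A strong beneficial mutation appears in one cell, and that cell's entire genome sweeps. Everything it carries becomes fixed, however rare it was beforehand, provided the combined cost is smaller than the driver's advantage. Variants in your window have mostly had to rise between sweeps, with selection acting against them throughout. Passengers can skip that test, so their ratio should exceed 0.6, although it need not approach 2.1. The calculation counts this excess as adaptation.

Could anything push the other way? Beneficial variants in the window would inflate the baseline and hide adaptation, but occasional strong sweeps pass through quickly, and you describe no crowd of competing lineages. Changing population size, selection on synonymous sites and mistaken ancestral states could also mislead, but your constant size, apparently neutral synonymous changes and sequenced ancestor make those unlikely. Recovery of diversity is no protection, since it restocks the harmful passengers for the next sweep.

The effect could be large. If passengers had a ratio of 1.0, only 50 substitutions would be adaptive, and at 1.4 only ten would be. Those figures are illustrations, since your three ratios do not determine the answer.

I would expect the true number to be below 90, possibly far below, and I am fairly confident of the direction but not the size. Drop the rule of funding until 90 turn up, because you could be chasing mutations that do not exist. Budget instead around the number of sweeps, expecting roughly one driver each, some lying outside your panel.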